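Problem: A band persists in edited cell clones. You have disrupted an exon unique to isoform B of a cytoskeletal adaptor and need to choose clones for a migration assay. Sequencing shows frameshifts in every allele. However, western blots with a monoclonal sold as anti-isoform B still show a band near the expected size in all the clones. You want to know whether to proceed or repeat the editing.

The telling detail is that "anti-isoform B" may record only which protein was injected to raise the antibody. Another isoform can share the start of B's variable tail and bind equally well, so discarding clones on this blot could waste good knockouts.

1. Obtain the immunogen's full residue range.
2. Translate every transcript, reconcile old and current names, and merge identical proteins.
3. Align each protein with the entire immunogen, marking who shares each segment. This matters most. Expect complete matches to react, and regard partial matches as candidates.
4. Express tagged isoforms individually, with an empty-vector control. Probe one blot with the monoclonal and an anti-tag antibody from another species in separate fluorescence channels. Overlap means recognition, while tag alone means the isoform is missed.
5. Confirm the bands with a common-domain antibody.

If an isoform spared by your edit reacts and runs at that size, the band is no reason to repeat the editing. Verify loss of B with a reagent directed at its unique sequence before starting the migration assay.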